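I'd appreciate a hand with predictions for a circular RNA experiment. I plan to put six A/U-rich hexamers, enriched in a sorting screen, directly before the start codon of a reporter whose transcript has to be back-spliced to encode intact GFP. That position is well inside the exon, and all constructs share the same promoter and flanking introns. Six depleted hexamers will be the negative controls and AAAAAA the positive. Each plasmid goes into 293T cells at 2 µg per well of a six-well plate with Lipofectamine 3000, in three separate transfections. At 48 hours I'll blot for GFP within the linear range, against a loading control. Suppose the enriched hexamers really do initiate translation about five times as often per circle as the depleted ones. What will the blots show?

Your GFP signal reflects circle abundance multiplied by translation per circle, so I would first ask whether the hexamers alter back-splicing. Short motifs can affect splicing, but you are changing six bases in an exon of roughly 700 or more, away from the junctions and with identical introns. Erasing your effect would take a fivefold drop in circles across the enriched set. An occasional modest shift is much likelier.

Saturation also seems unlikely. Two micrograms is an ordinary dose, and even thousands of weakly initiating circles would occupy few of a cell's millions of ribosomes. GFP's long lifetime scales accumulation similarly for every construct.

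Linear concatemers or trans-spliced RNA could add some background GFP. If that equalled the depleted circles' output, fivefold would become threefold, but nothing here suggests it would swamp the difference.

You should see clearly stronger GFP bands from the enriched hexamers, averaging roughly five times the depleted ones after normalisation, with some spread between sequences. AAAAAA should give a clear positive band. The depleted bands may be faint, so choose an exposure that keeps them measurable above background.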